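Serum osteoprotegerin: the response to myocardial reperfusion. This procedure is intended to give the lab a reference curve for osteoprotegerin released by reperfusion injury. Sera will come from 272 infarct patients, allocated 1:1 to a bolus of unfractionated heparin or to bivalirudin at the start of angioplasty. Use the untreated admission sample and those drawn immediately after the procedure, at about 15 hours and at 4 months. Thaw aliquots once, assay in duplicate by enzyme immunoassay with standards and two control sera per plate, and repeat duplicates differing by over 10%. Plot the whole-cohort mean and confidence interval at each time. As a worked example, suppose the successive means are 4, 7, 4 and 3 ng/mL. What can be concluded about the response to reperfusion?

The obvious reading is that reperfusion releases osteoprotegerin, raising it by 75%, with a return to the admission level by 15 hours and a lower convalescent level at 4 months. With 272 patients and controlled duplicate assays, a rise from 4 to 7 ng/mL is unlikely to be noise.

Pooling is valid, however, only if the treatments do not themselves move the marker. An intervention that modifies reperfusion injury, such as postconditioning, might do so, but none is allocated here. These arms differ in anticoagulant, and that does matter. Osteoprotegerin has a heparin-binding domain and is held on heparan sulfate in the vessel wall. Unfractionated heparin displaces it into the blood within minutes, without any cardiac injury. Bivalirudin, a peptide thrombin inhibitor, is not expected to do this.

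Both timing and size fit. The bolus falls between the first two samples, and its effect should have largely cleared by 15 hours. If the heparin arm rose to 10 ng/mL while the bivalirudin arm stayed at 4, the pooled mean would be exactly 7 with no contribution from reperfusion. Plate controls would not reveal this, because the extra protein really is in the serum.

Plot the arms separately and compare each patient's change from admission, checking for any heparin exposure, including flushes, in the bivalirudin arm. A peak confined to the heparin arm indicates a drug effect. A rise in heparin-free patients would be compatible with reperfusion, although it could also reflect the evolving infarct or vessel instrumentation. The fall from 4 at admission to 3 at 4 months suggests elevation during the acute illness, but that elevation precedes angioplasty.

The pooled peak is probably largely due to heparin and cannot serve as a reperfusion reference. Build the curve from the heparin-free bivalirudin patients and label it as the time course around angioplasty.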